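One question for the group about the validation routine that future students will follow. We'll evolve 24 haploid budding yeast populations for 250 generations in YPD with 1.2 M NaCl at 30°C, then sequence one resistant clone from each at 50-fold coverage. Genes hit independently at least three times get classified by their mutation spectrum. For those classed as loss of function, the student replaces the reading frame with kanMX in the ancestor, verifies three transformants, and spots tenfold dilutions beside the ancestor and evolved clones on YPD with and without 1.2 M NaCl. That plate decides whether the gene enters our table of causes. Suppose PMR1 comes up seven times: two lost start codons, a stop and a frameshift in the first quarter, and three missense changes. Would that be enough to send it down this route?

Seven independent hits make chance an unlikely explanation, and at 50-fold coverage in haploids I wouldn't worry about miscalls. Lost starts, a stop and a frameshift also point toward reduced function. But your route tests complete absence, so I need to ask what these alleles would still make.

Each should still be transcribed. A ribosome that finds no normal start can scan onward to another AUG, and if that is in frame, it may make a shortened, working pump. Very early stops and frameshifts can be bypassed by downstream initiation too, although that becomes implausible once essential membrane segments are lost. The missense proteins could also retain activity.

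Does the distribution favor true nulls anyway? If any disruption would do, I'd expect stops and frameshifts across much of this long gene, greatly outnumbering hits in its three-base start codon. You have two lost starts and no truncation beyond the first quarter. The numbers are small, but they raise a real risk that selection favored keeping some Pmr1.

The kanMX replacement would remove that remainder. Pmr1 supplies calcium and manganese to the Golgi, and losing it entirely carries costs in glycosylation and growth. The deletion might still resist salt, but those costs could also mask a benefit that partial loss provides. Three transformants would all share that problem, and the plate without salt could reveal sickness without telling you what the evolved allele does. A true cause could then be dropped from your table.

I wouldn't send it down the deletion-only route. Have the student rebuild one evolved start-loss allele in the ancestor, spot it beside the deletion, and let that allele decide the entry. I'm confident PMR1 is under selection, but unsure that these mutations are nulls.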